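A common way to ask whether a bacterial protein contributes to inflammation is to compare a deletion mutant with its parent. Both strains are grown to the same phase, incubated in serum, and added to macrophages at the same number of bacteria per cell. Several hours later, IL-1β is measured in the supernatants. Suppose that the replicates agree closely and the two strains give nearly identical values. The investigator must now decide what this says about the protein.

Equal input does not guarantee equal intracellular dose. A deletion can increase phagocytosis, especially after serum opsonization, and the extra bacteria may conceal weaker stimulation. If release is proportional to load, doubled uptake exactly hides halved activity per bacterium. Replication cannot expose this bias, so measure uptake even when the protein has no suspected role in it.

1. Run both strains with and without opsonization in one experiment. Plate the inocula and compare growth in the infection medium.
2. Centrifuge briefly to synchronize contact, and allow about 30 minutes of uptake. Apply antibiotics for about an hour, confirming that they kill extracellular bacteria of both strains.
3. Wash, lyse gently, and count colony-forming units (CFU). Percent uptake is 100 × intracellular CFU / inoculum CFU.
4. Keep parallel wells in antibiotics, and later measure IL-1β and CFU from the same wells. Percent survival is 100 × later CFU / initial intracellular CFU.
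5. Stain bacteria with one color before permeabilizing the macrophages and another afterward. Internal bacteria carry only the second color. This detects rapidly killed bacteria that plating misses.
6. Compare IL-1β with and without cytochalasin D for each strain and opsonization condition, verifying by plating or staining that uptake is blocked. Alternatively, titrate the inocula and compare release at matched intracellular loads.

The last step decides the interpretation, because extracellular bacteria can also trigger IL-1β and opsonization can itself suppress it. Equal release with more intracellular mutant suggests a masked contribution if the block lowers release or a deficit emerges at matched loads. If a verified block changes nothing, do not attribute the result to uptake. A deficit seen only without serum is insufficient evidence, and dividing IL-1β by CFU assumes linearity.

When uptake, survival, and release all match, report no detectable contribution at comparable load, remembering that redundant stimuli may conceal activity. Without uptake data, the contribution remains unresolved.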